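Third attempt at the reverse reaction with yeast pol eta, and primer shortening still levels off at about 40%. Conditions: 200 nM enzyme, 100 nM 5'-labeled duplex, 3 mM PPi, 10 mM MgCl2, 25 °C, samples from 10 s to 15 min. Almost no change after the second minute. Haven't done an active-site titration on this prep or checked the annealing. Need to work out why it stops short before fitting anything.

Most likely it's reaching equilibrium, because reincorporation is so favorable that even tens of nanomolar released dNTP can balance millimolar PPi. Next come incomplete annealing, enzyme dying mid-reaction, and magnesium pyrophosphate precipitating. A low active fraction alone should only slow things, since pol eta dissociates and rebinds readily.

First I'll check forward extension with all four dNTPs. If only about 40% extends, I'll reanneal with 1.5-fold excess template.

Then I'll split a plateaued reaction, adding fresh enzyme to one portion and 1 µM of the released dNTP to another. Further shortening implicates the enzyme, calling for BSA and an active-site titration. Regrowth shows it's still active, supporting equilibrium, in which case 10 nM duplex should shorten further and I'll fit reversibly. Any cloudiness means lowering PPi and adding Mg last.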